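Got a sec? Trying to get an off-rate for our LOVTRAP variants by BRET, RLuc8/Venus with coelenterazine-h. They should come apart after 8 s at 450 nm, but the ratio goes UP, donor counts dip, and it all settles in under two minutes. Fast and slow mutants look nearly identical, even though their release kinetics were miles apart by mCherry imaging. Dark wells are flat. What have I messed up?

Probably nothing in your constructs. My bet is that the 450 nm pulse is suppressing your donor. Seconds of light near 440 nm can dim RLuc8 with coelenterazine-h and raise the ratio for up to about two minutes, which would explain both the wrong direction and the matching mutants. Coelenterazine-h absorbs there, though the mechanism is uncertain. Dark wells can't reveal this.

1. Pulse donor-only cells and an RLuc8-Venus fusion without LOV, with substrate present. The same donor dip, with a ratio rise in the fusion, confirms an artefact. Subtract background from each channel, since falling counts can otherwise inflate the ratio. Then try narrow-band 490 nm light, starting at 100 ms and increasing to 0.5 to 1 s if needed. LOV absorbs less well there, so confirm release by mCherry and check that the controls stay flat. If you need 450 nm, minimise the dose and exclude reads until the controls recover, which may cost you the fast mutants. For slow variants, you can also add substrate just after illumination.

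2. Pulse wells without substrate. A decaying signal means plate afterglow, which can also raise the ratio. Black plates should reduce it.

3. Compare dark ratios with a light-insensitive LOV mutant (C450A) and a lit-state mimic (I539E). These define your window. If your variants already resemble I539E, room light or RLuc8 emission may be activating them, so work under red light and reduce substrate. If the two controls match, move the tags.

Even without the artefact, recovery after the pulse reports LOV dark reversion plus rebinding, so it won't give you an off-rate. Light-driven release is probably over before your first read. For a dark off-rate, chase with excess untagged Zdk in lysate. For light-driven release, stay with fast mCherry imaging.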